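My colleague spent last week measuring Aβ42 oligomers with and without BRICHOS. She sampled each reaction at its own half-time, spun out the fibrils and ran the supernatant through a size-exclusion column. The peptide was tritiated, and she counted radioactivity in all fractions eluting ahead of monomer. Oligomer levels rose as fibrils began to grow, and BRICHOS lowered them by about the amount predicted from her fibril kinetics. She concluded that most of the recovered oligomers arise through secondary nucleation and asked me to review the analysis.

Her reading is sound. Inhibitor experiments become misleading when oligomers are detected through something they do, such as admitting calcium into vesicles. A chaperone can then neutralise a primary product, erase more signal than its kinetic effect predicts, and make that product appear secondary.

Here the signal is radioactivity from the peptide itself. An oligomer contributes the same counts whether or not it can permeabilise a membrane, and a soluble complex with BRICHOS would still elute ahead of monomer. Silencing its activity therefore cannot explain the decrease. The size of the decrease also matches the kinetics, leaving no excess suppression to account for.

She should proceed with the usual analysis. She can subtract background, convert counts to peptide concentration using the specific radioactivity, and report the treated-to-control ratio with its uncertainty beside the predicted ratio. No extra neutralisation experiments are needed for this claim.

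I would approve the conclusion as written. It properly refers to most of the recovered oligomers, allowing for a smaller primary contribution and for fragile species lost during separation.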